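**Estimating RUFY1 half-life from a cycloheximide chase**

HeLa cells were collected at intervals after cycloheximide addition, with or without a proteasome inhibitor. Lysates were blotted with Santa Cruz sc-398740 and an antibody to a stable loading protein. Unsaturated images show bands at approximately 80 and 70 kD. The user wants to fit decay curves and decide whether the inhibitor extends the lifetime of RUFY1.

Exclude the 70 kD band before fitting anything. Although it matches the short isoform's size, this antibody's lower band in HeLa persists after RUFY1 knockdown and is non-specific. If stable, it adds a false floor to the curve. Should it supply half the starting signal, the sum would never fall below 50%, however quickly RUFY1 decayed.

**Remedy:** Draw measurement and background boxes that avoid the lower band, rerunning the gel for longer if necessary. For bright bands on dark, calculate the 80 kD signal as area × (band mean − background mean). Divide by the loading signal, then by the time-zero ratio on that blot. If decay is exponential, fit ln(fraction remaining) = −kt for each condition and compare half-lives, given by ln(2)/k. Report these as long-isoform half-lives, since total RUFY1 was not measured.

**Verification:** Support for this band assignment is narrow, and some short isoform may be hidden at 70 kD. Test your lot against a knockdown of all isoforms, which should largely empty the measurement box.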